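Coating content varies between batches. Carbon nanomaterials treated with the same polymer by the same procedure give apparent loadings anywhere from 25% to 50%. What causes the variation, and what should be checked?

The likeliest cause is a varying amount of free polymer left after washing, since these materials trap solution as they aggregate. Redisperse fully at every wash, keep volumes and times fixed, and continue until the washings test free of polymer.

Next comes the carbon itself. Surface area, oxidation and bundling differ between lots, and even more between types of material. Use one lot, fix the sonication energy, concentration and pH, and compare different carbons by polymer per unit surface area.

The measurement may also be responsible. With TGA in air, residual metal can make the carbon burn earlier, and polyamine coatings appear to do the same to oxidised nanotubes. Carbon then gets counted as polymer, even after subtracting an uncoated blank. Try running under nitrogen at 10 °C/min to about 600 °C, dry each sample at 110 °C first, and correct using both uncoated carbon and neat polymer, which may leave char. Validate this against an independent method before relying on it.

To separate these quickly, first check that the loadings are possible given the polymer added and the mass recovered. Then run three portions each of a high and a low batch, and rewash and remeasure the high one. Scatter within a batch indicates poor sampling or drying, a fall after washing indicates free polymer, and a persistent gap means either a real difference or a TGA bias. Elemental analysis of both batches, uncoated carbon and neat polymer will decide which, provided the polymer contains a marker, such as nitrogen, that is scarce in the carbon.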